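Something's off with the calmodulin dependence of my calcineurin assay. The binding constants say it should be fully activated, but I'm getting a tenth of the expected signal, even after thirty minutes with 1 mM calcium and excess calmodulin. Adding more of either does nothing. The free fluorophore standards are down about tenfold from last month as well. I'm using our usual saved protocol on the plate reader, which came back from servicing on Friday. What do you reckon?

I'd suspect the plate reader. Free fluorophore doesn't depend on calcineurin or calmodulin, so the same tenfold drop in standards and samples points to detection, and your enzyme is probably fully active. Convert the assay signal to product using standards read on the same day. If the rate matches last month's, the biochemistry is fine.

Then check these in order:

1. The gain or other settings may have changed. Servicing can reset defaults or alter detector calibration even when the saved protocol looks identical. Compare an old data file's settings with a new one, especially gain, attenuation, read height, and top versus bottom reading, then reoptimise gain and height on your highest standard.
2. The optics may have been moved. Check that the filters and dichroic physically occupy the positions the software lists. A misaligned lamp or loose fibre needs the engineer.
3. A shared buffer or plate change could dim everything. Try fresh standard in fresh buffer in your usual plate type, and check the pH, particularly with fluorescein or methylumbelliferone.

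The quickest way to separate these is to read old and fresh standards on both your reader and another, comparing signal relative to blank noise, since raw units differ. If only yours performs poorly with the correct settings, send the service company your before and after readings and borrow the other reader meanwhile.

Your existing runs are probably usable if their standards are linear and the samples sit well above blank.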